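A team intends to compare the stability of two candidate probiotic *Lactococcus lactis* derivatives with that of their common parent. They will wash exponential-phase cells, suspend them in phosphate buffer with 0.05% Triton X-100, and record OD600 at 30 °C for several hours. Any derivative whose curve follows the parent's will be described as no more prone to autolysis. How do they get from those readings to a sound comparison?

Begin with the signal. Turbidity falls as cells lyse, so blank-corrected readings at time zero and time t give percentage lysis as L = 100 × (1 − ODt/OD0).

Each value belongs to a strain in a particular buffer at a particular temperature. The measured gap is therefore D = L(derivative) − L(parent), for that condition alone.

D can approach zero in three ways. The strains may truly behave alike, detergent may bring different strains to the same level, or both may lyse too little to separate. The last two occur among some related lactococci, in Triton and in plain buffer at 30 °C respectively, while plain buffer at 37 °C reveals a gap. Whether these candidates share that pattern has to be measured.

It follows that changing one factor alone could still miss a difference. The team should measure D with and without Triton at both temperatures, using at least three independent cultures per strain, and extend runs with little lysis. They should call a derivative comparable to its parent under the tested conditions only if D stays within culture variation throughout, above all in plain buffer at 37 °C.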